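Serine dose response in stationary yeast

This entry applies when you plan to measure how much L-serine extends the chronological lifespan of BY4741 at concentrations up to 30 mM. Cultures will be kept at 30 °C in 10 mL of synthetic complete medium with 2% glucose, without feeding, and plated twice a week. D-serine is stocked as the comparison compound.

Use untreated cultures as the baseline at every dose, and run both isomers beside them.

1. Prepare triplicate untreated flasks. D-serine extends lifespan at 10–30 mM through an unknown mechanism, so relying on it alone makes L-serine look weaker than it is.

2. Begin with triplicates of each isomer at 5 mM, added at inoculation. Only L-serine prolongs life at this concentration, making it the right test of specificity.

3. Add matched triplicates at 10, 20 and 30 mM, so that the isomers can be compared at each dose. Expect a similar D-serine gain at all three, with L-serine ahead each time.

4. Age and plate everything together to keep batch differences out of the comparison. Calculate mean lifespans with confidence intervals.

5. Record three differences, because they answer separate questions. D minus untreated is the comparison compound's own effect, L minus D is the stereospecific advantage, and L minus untreated is the total benefit.

Plot L minus untreated as the L-serine dose response.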